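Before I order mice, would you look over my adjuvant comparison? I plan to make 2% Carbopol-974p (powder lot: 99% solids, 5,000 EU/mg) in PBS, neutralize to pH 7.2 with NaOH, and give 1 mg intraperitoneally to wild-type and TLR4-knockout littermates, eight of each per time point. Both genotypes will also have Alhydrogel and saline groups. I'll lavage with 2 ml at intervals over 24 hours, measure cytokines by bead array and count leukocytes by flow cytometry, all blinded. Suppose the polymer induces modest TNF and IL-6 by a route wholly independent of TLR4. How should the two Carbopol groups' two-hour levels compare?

The tempting prediction is that the two Carbopol groups will match, since a TLR4-independent response should survive the knockout. Suppose instead that the wild types respond far more strongly and the polymer is declared a TLR4 agonist, although the saline groups are quiet and Alhydrogel behaves alike in both genotypes. Those controls vouch for the animals, vehicle and injection, but neither contains the Carbopol powder, so neither can reveal what arrives with it.

The lot specification makes this failure likely. At 5,000 EU/mg, each mouse receives about 5,000 EU. Using a rough conversion of 10 EU per nanogram, that is 0.5 micrograms of lipopolysaccharide, or about 25 micrograms per kilogram. The figure of 99% solids says nothing about endotoxin. To be negligible beside a modest polymer response, the contamination would need to be around a nanogram or less, hundreds of times below this dose. Two hours also falls close to the IL-6 peak after endotoxin, while TNF is still elevated.

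The preparation offers little protection. Neutralizing to pH 7.2 is not the sustained, strong alkali treatment that destroys endotoxin. The gel could slow its release, but an anionic polymer is unlikely to sequester nearly all of a similarly anionic contaminant.

The wild-type Carbopol group should therefore show clearly higher two-hour TNF and IL-6 than the knockouts, plausibly severalfold or more. The knockouts should retain the modest polymer response above saline, along with any response to contaminants sensed by other receptors. The gap would mimic TLR4 dependence of the polymer. Before mice are ordered, a low-endotoxin lot should be obtained, ideally delivering no more than a few EU per dose, and the final formulation tested with spike recovery to check for assay interference. With clean material, the two genotypes should give similar, modest levels.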